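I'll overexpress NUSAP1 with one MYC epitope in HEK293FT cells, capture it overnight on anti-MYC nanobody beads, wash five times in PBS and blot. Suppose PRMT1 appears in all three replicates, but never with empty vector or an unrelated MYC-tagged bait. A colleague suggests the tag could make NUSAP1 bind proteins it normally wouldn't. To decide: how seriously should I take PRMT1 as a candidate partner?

Your blot reports material that stayed on the beads and binds the PRMT1 antibody at roughly 40 kDa. If PRMT1 were sticking to the resin or nanobody, it should appear with empty vector, and if it recognised MYC, it should appear with the unrelated bait, assuming comparable capture. Your colleague's idea therefore requires the tag to alter NUSAP1 specifically. That is possible but unlikely for a single ten-residue epitope, which also contains no arginine for PRMT1 to act on.

Something else could in principle give the band. However, nanobody beads shed no conventional heavy or light chains, and the nanobody itself is much smaller than PRMT1. Full-length NUSAP1 runs higher, so you would need a bait fragment of the right size that also cross-reacts with the antibody. A band aligned with PRMT1 in the input makes that coincidence remote.

The more realistic limit is that NUSAP1 is a basic protein that binds microtubules and nucleic acids, so RNA, DNA or another protein could bridge it to PRMT1, especially with overexpression and an overnight incubation. PBS washes would not necessarily break such a bridge, and an unrelated bait might not form one. Nothing in your result points specifically to this, though, and it bears mainly on whether the contact is direct and occurs at native abundance, which naming a candidate doesn't claim.

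I would take PRMT1 seriously as a candidate and describe it as reproducibly and specifically co-precipitating with overexpressed NUSAP1. The tag is a poor reason to discount it. The most useful next step is an endogenous co-immunoprecipitation, ideally in both directions, with and without Benzonase in a magnesium-containing buffer. That addresses the tag, the expression level and nucleic acid bridging together. Direct binding would then need testing with purified proteins.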